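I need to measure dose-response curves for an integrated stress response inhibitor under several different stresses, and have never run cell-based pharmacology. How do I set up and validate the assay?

Use an ATF4 luciferase reporter line in 96-well plates, and establish each stress before testing your inhibitor.

1. Seed about 10,000 to 20,000 HEK293 reporter cells per well in white plates the day before. Fill the edge wells with PBS to limit evaporation.

2. Titrate each stressor at 4, 6 and 16 hours. Centre the ranges on 100 nM thapsigargin for PERK, 2 mM histidinol for GCN2 and 10 µM arsenite for HRI. Choose doses giving roughly 80% of maximal induction without toxicity.

3. Run 16 or more wells each of stressed and unstressed controls. Aim for a Z′ above 0.5, indicating good separation relative to noise.

4. Add ten threefold inhibitor dilutions from 10 µM, in triplicate, 30 minutes before stress. Keep DMSO constant at about 0.1%, and include 200 nM ISRIB as a reference.

5. Check fold induction, since weak induction can hide a residual response. Normalize to each plate's controls and fit a four-parameter logistic curve. Report IC50 and maximal inhibition from three separate days.

6. Check viability and constitutive luciferase in parallel to exclude toxicity and nonspecific suppression. Confirm by ATF4 Western blot for each stress at the reporter's time point, and report both values. The readouts can agree under ER stress, yet under cysteine/methionine starvation ISRIB can fully block a 5′UTR reporter while only partly lowering ATF4.

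Without a reporter line, CHAC1 or ASNS qPCR works at lower throughput. Before claiming selectivity for one stress, repeat at milder and stronger doses, since inhibitors such as ISRIB lose efficacy as stress increases.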